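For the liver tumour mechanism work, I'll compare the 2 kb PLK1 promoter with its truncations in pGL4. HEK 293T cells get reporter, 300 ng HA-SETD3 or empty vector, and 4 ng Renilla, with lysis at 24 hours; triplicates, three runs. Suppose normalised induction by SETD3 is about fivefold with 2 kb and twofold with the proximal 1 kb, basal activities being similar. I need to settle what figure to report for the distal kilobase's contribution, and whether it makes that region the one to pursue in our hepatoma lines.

Over the 24 hours, a transfected cell takes up the plasmids, begins making SETD3 within several hours, and accumulates luciferase while continuing to divide. PLK1 transcription peaks in G2/M, so SETD3 could raise the signal partly by shifting the cell cycle, and it could also alter Renilla expression. However, cells carrying either reporter experience the same conditions. A common effect on Renilla cancels when the two inductions are divided, and the main cell-cycle elements lie near the start site, within both constructs. To create the gap, such effects would have to differ about 2.5-fold between reporters, which is unlikely without a contribution from the distal sequence. Similar basal activities also exclude a low baseline as the source of the larger induction.

The promoter also encounters the regulators of a 293T cell, where viral proteins disable p53 and Rb, and liver-specific factors are scarce. For that to misdirect the work, the distal response would have to depend on something absent from hepatoma cells. This is possible, but PLK1 is a general proliferation gene controlled largely by widely shared factors, and hepatoma lines are also rapidly cycling cells, often with those same pathways impaired. The magnitude may well change between hosts, but there is no particular reason to expect a different region to take over.

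The figure to report is therefore about 2.5-fold greater SETD3 induction with the distal kilobase present, fivefold versus twofold, in HEK 293T cells, with the ratio calculated within each run. This is preferable to a percentage, which would be 75% of the increase above baseline but about 57% on a logarithmic scale. The distal kilobase is the right region to pursue first in the hepatoma lines, using the same reporter pair followed by finer deletions and ChIP. The proximal kilobase retains a twofold response, and neither result yet shows direct SETD3 binding.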